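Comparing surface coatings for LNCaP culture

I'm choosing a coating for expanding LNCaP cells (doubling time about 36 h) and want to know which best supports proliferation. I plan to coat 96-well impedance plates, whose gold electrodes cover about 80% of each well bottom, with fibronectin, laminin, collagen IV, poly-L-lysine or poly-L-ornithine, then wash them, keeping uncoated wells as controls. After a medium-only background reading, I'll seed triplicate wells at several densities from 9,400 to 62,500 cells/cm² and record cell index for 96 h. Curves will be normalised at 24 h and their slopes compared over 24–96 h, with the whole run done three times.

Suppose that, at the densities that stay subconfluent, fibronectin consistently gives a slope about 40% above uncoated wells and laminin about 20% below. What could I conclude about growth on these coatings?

The electrodes respond to how much current the cells obstruct, which depends on their number, their spread area and how closely they sit against the gold. Coatings act directly on the last two, so identical division rates could give different curves.

Normalising at 24 h removes differences in initial attachment and any constant difference in signal per cell. It cannot remove changes that develop afterwards, and those are likely with LNCaP, which attach weakly, spread slowly and readily aggregate. Cells that keep flattening on fibronectin would steepen the curve, while cells gathering into clumps on laminin could divide normally with little new electrode contact.

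The effect need not be large. A 36 h doubling time gives a fourfold rise between 24 and 96 h, or a normalised gain of three. Your slopes correspond to endpoints of roughly 5.2 and 3.4 instead of 4. A drift in signal per cell of about 30% upwards or 15% downwards would explain everything, and both are plausible. Staying subconfluent and repeating the run would not separate this from growth.

You could conclude that fibronectin increases, and laminin reduces, the rate of impedance gain, but you could not yet rank them for proliferation. Count nuclei or measure DNA in parallel coated wells at 24, 48, 72 and 96 h, including loose cells, and image for spreading and clumping. Use the plastic you will expand the cells on, since your uncoated control is mostly gold, and choose the coating by doubling time and viable yield.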